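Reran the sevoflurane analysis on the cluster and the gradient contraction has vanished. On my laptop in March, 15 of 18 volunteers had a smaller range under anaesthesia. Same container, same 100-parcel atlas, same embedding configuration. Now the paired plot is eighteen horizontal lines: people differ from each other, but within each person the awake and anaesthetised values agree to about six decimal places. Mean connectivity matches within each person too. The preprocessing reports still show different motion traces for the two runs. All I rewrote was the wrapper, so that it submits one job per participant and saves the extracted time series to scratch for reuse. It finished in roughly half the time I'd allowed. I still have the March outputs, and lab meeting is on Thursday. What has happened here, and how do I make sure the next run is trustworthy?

Your wrapper is almost certainly using one time series for both conditions. The scratch filename probably contains only the participant ID, so the second run finds the first run's file and skips extraction. That explains the identical values and halved runtime, while the motion reports differ because they come from an earlier step. This rerun is no evidence against your March result.

1. Confirm it in one participant by printing the path loaded for each condition and comparing the arrays. If the cache paths differ but the contents match, check whether the loop passes the same input scan twice.
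2. Name cached files by participant, condition and run, plus a hash of the input and extraction settings. Use a fresh scratch directory and make the March outputs read-only.
3. Make the job fail if the two conditions share an input path or have near-identical connectivity matrices.
4. Run that participant with caching off, then twice with it on, using a fixed seed. All three should match March within numerical tolerance, allowing for gradient sign flips.
5. Rerun all 18, confirm there are 36 distinct time series, and compare every range with March.

If time is short before Thursday, disable caching and rerun, or show the March results with the cluster replication marked as pending.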